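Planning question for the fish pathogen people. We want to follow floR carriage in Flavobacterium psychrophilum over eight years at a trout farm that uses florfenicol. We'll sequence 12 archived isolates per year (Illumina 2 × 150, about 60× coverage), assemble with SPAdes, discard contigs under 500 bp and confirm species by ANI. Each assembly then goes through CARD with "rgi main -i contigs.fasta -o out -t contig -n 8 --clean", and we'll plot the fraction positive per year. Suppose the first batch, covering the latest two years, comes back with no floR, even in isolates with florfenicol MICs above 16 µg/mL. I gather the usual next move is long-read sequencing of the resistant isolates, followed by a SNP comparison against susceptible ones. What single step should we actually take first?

Before we look for a new mechanism, we should ask what "no floR" means in this output. RGI predicts proteins, compares them with CARD references and, with that command, reports only Perfect and Strict hits. Anything below the curated bit score cutoff is silently omitted. An absent gene and a sufficiently divergent floR therefore give us the same blank. That is a real risk here, since the familiar FloR sequences come from Proteobacteria, and Flavobacterium is only distantly related.

Could we have lost the gene earlier? At 60× coverage, missing it by chance in several isolates is implausible. Flanking repeats can fragment a resistance region, but floR is roughly 1.2 kb and should usually survive on a contig above our 500 bp limit. Long reads would help us locate it, but are unlikely to be needed to detect it. Misidentified isolates are already covered by ANI.

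Could the gene really be absent? Certainly, because another exporter, increased native efflux or a ribosomal change could raise the MIC. The MICs could also be wrong, although values above 16 µg/mL are well beyond ordinary twofold scatter around a typical susceptible value of 1 or less. Still, a SNP comparison among isolates from one farm could simply pick out a resistant clone, and would overlook an acquired gene missing from the reference. Neither expensive approach makes sense while our existing search may be withholding the answer.

Our first step is to rerun RGI on the same assemblies with --include_loose and look for FloR-like hits. Because loose hits include ordinary transporters, we should credit only a near full-length, convincingly similar match that tracks with the high MICs. I am very confident this is the right first move, though a hidden floR variant remains a possibility until we see the output.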